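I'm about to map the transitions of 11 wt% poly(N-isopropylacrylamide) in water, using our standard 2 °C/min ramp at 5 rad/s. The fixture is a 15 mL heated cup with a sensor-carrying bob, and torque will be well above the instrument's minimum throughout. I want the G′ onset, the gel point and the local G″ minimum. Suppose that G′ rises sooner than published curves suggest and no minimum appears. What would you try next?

Best answer: People usually blame a weak signal for missing features, but your torque margin disposes of that. Look instead at how quickly you are sweeping a system that needs time to respond. Hurrying can smear neighbouring events together, and it separates the temperatures of parts that take up heat at different speeds. Whether events then appear early or late depends on which part holds the thermometer.

Yours is in the part that warms through the sample, so the solution may be hotter than the screen says. You could mistake an early rise for unusually strong association, and a dip erased by the ramp for a missing transition. Fast heating can produce both symptoms, although the sensor's role is untested and other labs get mixed results.

I would next run a rate series to see whether your cell really reads low. Try 1, 0.5 and 0.2 °C/min, with fresh solution or a long cold hold each time, since the associations are slow to dissolve. Put a thermocouple in the liquid to check the display. If speed is responsible, the onset should climb and then level off, and the G″ minimum may emerge. Use only that level range. Even there, treat the G′ rise as a pre-gel onset ahead of gelation and clouding, and get your gel point from isothermal sweeps, where tan δ becomes independent of frequency.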